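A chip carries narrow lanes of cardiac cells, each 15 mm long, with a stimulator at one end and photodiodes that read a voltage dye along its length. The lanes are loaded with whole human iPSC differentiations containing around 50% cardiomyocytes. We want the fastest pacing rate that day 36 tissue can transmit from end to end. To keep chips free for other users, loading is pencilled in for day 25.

Consider how a beat reaches the last photodiode. It must cross every boundary between neighbouring cell groups. In a simplified lane with n independent boundaries, each crossed with probability p,

P(arrival) = pⁿ.

Even a small fall in p therefore causes many missed beats, however healthy the individual cells are.

Those boundaries form after loading. Unpurified cardiomyocytes dissociated beyond approximately day 20 often reconnect poorly, even given ten days or more. Loading on day 25 could thus lower p and make the measured rate reflect preparation history.

To keep p high, load every chip on the same day within days 12-18, once the cultures beat in coordination. Then allow

time on chip = recording day − loading day ≥ 10 days.

Here, load on day 15 and reserve the chips for 21 days. Confirm that every stimulus reaches every detector at 60 and 100 bpm before raising the rate. Compare the maximum with age-matched, undissociated wells, allowing for their different geometry.

The window comes from limited monolayer evidence, so test loading on days 14, 18 and 24, reading all lanes on day 36.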